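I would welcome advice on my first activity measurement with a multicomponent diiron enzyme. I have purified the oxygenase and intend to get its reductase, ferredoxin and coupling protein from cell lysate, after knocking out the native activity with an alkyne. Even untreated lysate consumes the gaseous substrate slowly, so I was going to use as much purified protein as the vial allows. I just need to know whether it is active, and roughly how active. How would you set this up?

One heavily loaded vial could tell you that healthy enzyme is dead. Past a certain dose, the total rate can drop, probably because oxygenase soaks up scarce partners and fewer functioning complexes assemble. I would proceed this way.

1. Measure the lysate protein and fix it at about 3.3 mg per mL.
2. Multiply its mass by 0.1 to choose your first dose, about 0.33 mg for 1 mL. Include a quarter, half and double that amount. Do not skip this series: 2.5 times the starting dose can already fail, and the guideline comes from just one enzyme.
3. After alkyne treatment, replace the headspace, add oxygenase and substrate, and initiate with NADH.
4. Use a buffer blank, inactivated lysate alone, and mock-treated lysate with and without your top dose. That last pair exposes inhibition by the preparation.
5. Estimate apparent specific activity as the gain over inactivated lysate divided by oxygenase mass, using only doses that give proportional gains.

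Should no activity return, try less oxygenase or match it mole for mole with purified ferredoxin and coupling protein, still relying on lysate for reductase. After that, examine iron content and subunit composition.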